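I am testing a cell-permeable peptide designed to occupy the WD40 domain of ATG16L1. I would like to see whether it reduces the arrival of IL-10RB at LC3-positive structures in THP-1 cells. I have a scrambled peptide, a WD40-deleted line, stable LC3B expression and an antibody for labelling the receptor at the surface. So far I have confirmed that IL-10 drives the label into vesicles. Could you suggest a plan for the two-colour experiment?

You need a visible signal before you can measure its inhibition. IL-10 stimulation normally leaves very little IL-10RB on LC3 structures at any instant, probably because it moves on rapidly. An effective peptide could therefore look inactive. Use bafilomycin A1 to slow that passage in every comparison group. Do not assume it will erase everything WD40-dependent, since here it brings that dependence into view.

1. Prepare parental cells with vehicle, scrambled peptide or test peptide, plus the deletion line.
2. Add 75–100 nM bafilomycin for one to two hours.
3. Label the receptor on ice without withdrawing the treatments.
4. Warm the cells for 30 minutes with those treatments and 50 ng/ml IL-10.
5. Fix for five minutes in −20°C methanol, then stain LC3.
6. Report each cell's receptor vesicle count and the percentage positive for LC3.

This approach has little validation, so confirm that parental cells clearly exceed the deletion line before judging the peptide. A drop would indicate reduced overlap, without proving altered lipidation on the receptor's own membrane.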